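Whenever we collect part of a sample and leave the rest, we risk selecting for whatever is easiest to collect. If that differs from what we came for, we end up with too little material, and of the wrong kind.

Take the isolation of epithelial cells from early rhesus placenta by repeated enzyme digestion. Stop after three rounds and you get a meagre, impure harvest. Plentiful, purer cells are still in the tissue you throw away, possibly because the enzyme must clear the surface before reaching them. A poor harvest can come from a rich source.

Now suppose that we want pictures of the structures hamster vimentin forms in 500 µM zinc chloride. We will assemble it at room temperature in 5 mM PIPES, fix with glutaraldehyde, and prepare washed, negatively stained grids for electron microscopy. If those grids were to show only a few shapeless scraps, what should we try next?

Notice that making a grid is also a harvest. Anything that fails to attach leaves with the liquid, so the picture favours whatever holds on. The scraps correspond to those early digests, and the blotted drop to the discarded placenta. We could easily conclude that zinc barely assembles vimentin.

In fact, zinc can build bundles big enough for a light microscope, and these probably adsorb poorly or are rinsed away. With the placenta you simply keep collecting, but here you can avoid collecting at all.

Put 5 µL of 10 µM vimentin on a glass slide and stir in 5 µL of 1 mM zinc chloride. Make a positive control at 2.5 mM final zinc. Add coverslips, allow 15 minutes without drying, and search the unwashed slides by differential interference contrast. Confirm with fluorescent vimentin that the fibres contain protein, and rely on the electron microscope for the thin filaments made in NaCl.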